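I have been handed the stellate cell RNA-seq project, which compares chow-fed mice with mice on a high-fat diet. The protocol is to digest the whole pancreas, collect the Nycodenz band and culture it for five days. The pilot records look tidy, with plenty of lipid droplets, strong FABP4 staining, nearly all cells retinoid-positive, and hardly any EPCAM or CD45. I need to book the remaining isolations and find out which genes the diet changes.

What else could pass those checks? Mesothelium from the organ surface could, and it might make up a third of the dish. If its share differs between diets, I would mistake a change in composition for gene regulation. That estimate rests on little evidence, so I need my own count.

I will take an aliquot on day five, since proportions can drift in culture, and co-stain for SCA1 on fibroblasts and GPM6A on mesothelium. All nucleated cells go in the denominator. I will also run qPCR for mesothelial Msln and Upk1b against fibroblast Dpt and Ly6a.

If mesothelium is appreciable, I will sort retinoid-positive, F4/80-negative, SCA1-positive cells. SCA1 does the real work here, although I will exclude CD31 and CD45 because endothelium and some leukocytes carry it too.

Afterwards I want Msln and Upk1b sharply down, Dpt retained, at least 90% SCA1-positive cells and under 5% GPM6A-positive cells. Those cutoffs are only working targets. I should also compare Acta2 with unsorted cultures in case sorting activates the cells.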